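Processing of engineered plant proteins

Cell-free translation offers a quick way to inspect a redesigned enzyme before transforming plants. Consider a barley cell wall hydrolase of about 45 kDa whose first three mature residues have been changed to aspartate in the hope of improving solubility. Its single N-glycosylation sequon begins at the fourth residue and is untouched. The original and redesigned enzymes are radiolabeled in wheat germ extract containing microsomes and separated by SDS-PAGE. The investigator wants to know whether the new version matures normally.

An unchanged sequon does not guarantee a glycan. Acidic residues between the signal cleavage site and a nearby acceptor can prevent glycosylation while cleavage proceeds. The product then runs 2–3 kDa below the original, which can be glycosylated even if an export receptor binds beside the site. Two lanes cannot establish this, since charge and signal peptide retention also affect mobility.

Prepare three standards with glutamine replacing the acceptor asparagine: the original, the redesign and a cleavage-blocked version. Analyze all five proteins with and without proteinase K, running the 17 kDa marker off the gel, and interpret the protected bands.

If the redesign aligns with both cleavable standards below the original, it is cleaved but unglycosylated. If it runs above its own glutamine derivative, it carries a glycan. If the cleavable standards disagree, use the blocked version to separate failed cleavage from a charge effect.

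The effect rests on limited in vitro evidence, and findings differ among laboratories and acidic mutants. Check the barley enzyme with Endo H as well. A downward shift means that it carried a glycan.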